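## Green tea extract can acidify a formulation

When formulating emulsions or comparing antioxidants, it is unsafe to predict an extract's effect on pH from its named active compound. Catechins are very weak acids, with a first pKa around 8–9, so you might expect green tea extract to leave the water phase near neutral. Yet a commercial extract at about 0.2% of a milk-free margarine takes the water phase from nearly pH 8 to a little above 4. A comparison against extract-free margarine then changes both antioxidant content and pH.

## Measure the whole preparation

Read the specification, then dissolve your lot in process water at 8 g/L, or your intended water-phase concentration, and measure its pH against the same water without extract. Start by planning around that pH, which works whether the extract's acid is native or added.

For finished margarine, a workable method is to fill a 0.25 L beaker and heat it at 80 °C for two hours. Pipette off the separated water, cool it to room temperature, and measure with a glass electrode calibrated at pH 4.01 and 7. Treat an extract-free margarine identically.

When comparing antioxidants, also include an extract-free control adjusted to the same pH. Acidity stabilizes catechins and generally increases iron and copper solubility, but its contribution to the extract's antioxidant effect is unknown.

## Where the acidity might come from

Catechins alone cannot produce such a low pH at these concentrations. The manufacturer may acidify the extract to stabilize them. Native tea acids, or acids formed during processing or heated separation, are other possibilities.

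## Where this applies

The drop occurs with GUARDIAN Green Tea Extract 20S at 0.16–0.24% in palm and rapeseed margarine containing 20% water, without any citric acid in the recipe. Other brands, lots, water-soluble extracts and lower doses are untested, so treat their pH as unknown until measured. Buffering determines how far pH moves, so with milk or water of different alkalinity, measure in your own water phase.

By default, measure the pH of the whole preparation at its working concentration, and compare antioxidants at matched pH.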